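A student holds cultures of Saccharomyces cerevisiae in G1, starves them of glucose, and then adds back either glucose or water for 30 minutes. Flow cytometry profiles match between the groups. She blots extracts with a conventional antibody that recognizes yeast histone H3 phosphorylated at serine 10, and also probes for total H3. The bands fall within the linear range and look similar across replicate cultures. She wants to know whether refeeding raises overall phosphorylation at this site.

**1. When can a flat H3S10ph blot conceal a real increase?**

It can do so when the added phosphate sits beside dimethylated lysine 9, which prevents many antibodies from binding. This can happen in serum-starved human fibroblasts given EGF. There, one probes with a peptide-validated H3K9me2S10ph antibody as well as the conventional one. Agreement between labs is incomplete, so anyone using such cells should test both forms.

**2. Could that explanation apply to her samples?**

No. Her organism is budding yeast, which lacks the H3 lysine 9 methylation system found in mammals and fission yeast. There is no dimethylated pool for her antibody to overlook, and a dual-mark blot would add nothing.

**3. How should she analyze and report the data?**

She should proceed in the ordinary way, dividing each phospho signal by total H3 and then by the mean ratio for the water controls. If the fold change is near one with a narrow confidence interval, she can report no detectable bulk increase at 30 minutes. Other times and individual promoters remain untested.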